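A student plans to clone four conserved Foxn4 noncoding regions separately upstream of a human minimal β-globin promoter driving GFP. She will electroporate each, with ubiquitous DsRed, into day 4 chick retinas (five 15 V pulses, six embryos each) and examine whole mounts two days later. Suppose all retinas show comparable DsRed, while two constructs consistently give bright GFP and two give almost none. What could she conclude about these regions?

My first question is whether the bright GFP really depends on the inserted sequences. A minimal promoter can leak, especially when electroporation delivers many plasmid copies, and no promoter-only construct is listed. To explain this result, though, the leak would have to be bright, and two constructs with the same promoter and backbone give almost nothing. Comparable DsRed makes poor delivery an unlikely explanation for those two, particularly with a consistent pattern across six embryos each. They therefore show that neither the promoter nor inserted DNA in general is enough to give a strong signal.

I could still imagine that the promoter is strongly active and both dark regions happen to be silencers. That requires a promoter chosen for its low basal activity to behave unusually, and two separate inserts to suppress it almost completely. I think that is much less likely than two active enhancers. An empty vector would settle it and show whether the faint signals exceed baseline, but the main reading doesn't hinge on it.

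I also wonder how much the dark constructs can exclude. She is sampling cells transfected on day 4 and viewed on day 6, with each region taken out of its chromosomal setting. An element that acts later, works in another tissue or needs a partner sequence could easily be silent here. That limits the negative result without weakening the positive one.

I would conclude that two regions have enhancer activity in embryonic chick retina, being sufficient to activate a heterologous minimal promoter, while the other two show little or none under these conditions. The active pair are good candidates for Foxn4 retinal enhancers. Showing that they act in Foxn4-expressing cells would take sections and co-staining, and showing that the gene needs them would take deletion or silencing at the native locus.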